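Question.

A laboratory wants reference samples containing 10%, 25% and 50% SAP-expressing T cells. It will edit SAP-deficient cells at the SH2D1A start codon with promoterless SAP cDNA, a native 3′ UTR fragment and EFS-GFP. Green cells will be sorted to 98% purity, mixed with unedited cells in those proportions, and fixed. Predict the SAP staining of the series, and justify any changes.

Model answer. The assigned values rest on a surrogate that is easier to satisfy than the property being certified. Any sample that passes the easy test but fails the hard one inflates the estimate. In freezing experiments, for instance, an additive can hold light scattering steady while rescuing almost no protein, because stopping aggregates from growing is easier than preventing them.

GFP needs only a donor with an active EFS promoter, while SAP needs expression from the native promoter. All three mixtures will probably stain like unedited cells, and a sound antibody might be rejected.

At SH2D1A, an independently driven downstream reporter can accompany essentially no SAP, whether the cDNA ends in this fragment or a bGH polyA. Data are few, and interference between promoters is unproven. The laboratory should omit EFS and link the cDNA, minus its stop codon, to GFP through P2A, ending with WPRE and polyA. This yields normal SAP per cell. It should then set the mixing proportions from the measured SAP-positive fraction of the sorted stock.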